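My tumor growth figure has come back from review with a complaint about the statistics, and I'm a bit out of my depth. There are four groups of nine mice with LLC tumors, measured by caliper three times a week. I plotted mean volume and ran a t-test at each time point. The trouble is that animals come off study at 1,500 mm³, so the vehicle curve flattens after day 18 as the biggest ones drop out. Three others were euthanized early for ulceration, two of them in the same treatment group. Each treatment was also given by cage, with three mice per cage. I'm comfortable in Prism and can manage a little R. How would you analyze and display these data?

I'd replace the t-tests with one mixed model of log volume, which uses every measurement up to removal and accounts for cage. In R, load lmerTest and fit lmer(log(volume) ~ group*day + (day|mouse) + (1|cage) + (0+day|cage)), with unique IDs, starting once tumors are measurable. Check residuals for curvature, then compare growth rates against vehicle using emtrends in emmeans, with Dunnett adjustment and Kenward-Roger degrees of freedom. Three cages per group means wide confidence intervals.

In Prism, plot individual curves, one panel per group, marking ulcerations. Stop any mean curves at the first removal.

Add Kaplan-Meier curves of time to humane endpoint, counting ulceration as an event, then check whether censoring those three changes your conclusion. Report ulcerations by group, and treat log-rank tests as secondary because they ignore cage.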